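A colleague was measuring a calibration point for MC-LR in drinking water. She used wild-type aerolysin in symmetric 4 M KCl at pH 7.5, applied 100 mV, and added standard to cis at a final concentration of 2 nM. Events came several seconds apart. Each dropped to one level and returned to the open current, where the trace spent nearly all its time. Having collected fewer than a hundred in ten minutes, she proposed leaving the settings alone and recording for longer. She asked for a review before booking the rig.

Her plan is sound. Scarce events deserve a second look with this pore because it captures microcystins efficiently and releases them slowly. Micromolar MC-LR, or as little as 50 nM MC-LY or MC-LW, can cause two-level blocks that persist. Those cases call for dilution, with about 160 mV for the hydrophobic congeners.

She has 2 nM MC-LR, far below its usual working level of 50 nM, and her pore is nearly always open. The low rate simply reflects infrequent arrivals. She should proceed as follows.

1. Keep the concentration at 2 nM, since that is the point being calibrated. Keep 100 mV, which suits MC-LR.

2. Record a blank on each pore before adding standard, allowing enough time to estimate a low background rate.

3. Collect more than 500 events using at least three pores. At her present pace, she should allow one to two hours of recording in total, plus blanks and setup.

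4. Let the event finder accept dwell times of up to 10 seconds, so that long but valid events are retained.

5. Convert each event to percentage blockade with 100 × (I₀ − I)/I₀, where I₀ is the open current and I is the blocked current. Fit a Gaussian, whose center should lie within 40–60%, and fit the dwell times with an exponential.

6. Fit an exponential to the intervals between events. The reciprocal of its time constant is the event frequency. Compare this with the blank, and report the spread between pores.

7. Repeat for her other standards up to about 50 nM, and plot frequency against concentration.

8. Filter water samples at 0.2 µm, dissolve solid KCl to 4 M, and measure them at the same pH and voltage. Confirm the peak by spiking afterward. Validation in real water is thin, so check some samples by LC–MS/MS.

She can book the rig as proposed.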